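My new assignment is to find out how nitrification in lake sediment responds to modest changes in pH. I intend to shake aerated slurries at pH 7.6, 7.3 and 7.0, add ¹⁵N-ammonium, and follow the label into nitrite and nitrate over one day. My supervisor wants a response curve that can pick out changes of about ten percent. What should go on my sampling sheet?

Ten percent is an awkward target. In the water of at least one lake, where bacterial ammonia oxidizers outnumber archaeal ones, going from about pH 7.5 to 7.2 takes 10–15% off rates calculated with the initial ammonium labeling. Rates from ¹⁵NO₂⁻ dilution do not fall. I don't know that slurries do this, but it gives me reason to look.

Sediment releases unlabeled ammonium, so I cannot assume my label fraction stays put. If it falls further at one pH, my curve will bend even with oxidation unchanged. Extra flasks would just reproduce the bend more precisely.

The essential additions are therefore ammonium concentration and ¹⁵N fraction, at the first and last time points, for every pH. As a first correction, I will average the two fractions and divide the daily gain in labeled nitrite plus nitrate by that average.

Should the curve flatten, I will present the corrected rates with no inhibition claim. Should a decline remain, dilution does not account for it, and I will collect new sediment to confirm it. I am booking the ammonium isotope analyses before I mix any slurry.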